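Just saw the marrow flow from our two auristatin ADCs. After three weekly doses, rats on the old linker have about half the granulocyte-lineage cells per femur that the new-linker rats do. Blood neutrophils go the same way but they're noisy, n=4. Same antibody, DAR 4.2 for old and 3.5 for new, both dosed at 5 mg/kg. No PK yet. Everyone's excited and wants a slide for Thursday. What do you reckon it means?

It's encouraging evidence that the new ADC is easier on the marrow at this dose, but you can't credit the linker yet.

The first problem is payload. At 5 mg/kg, the old ADC delivers 20% more auristatin, and marrow dose responses can be steep enough for that to explain much of a twofold gap. Its higher DAR may also mean more heavily loaded species, which tend to be more toxic. A real linker benefit is quite plausible too, but so is lower exposure because the new ADC clears faster. The neutrophils are supportive, though they can't separate these explanations.

For Thursday, show individual animals' counts per femur, with vehicle if you have it, and put both DARs on the slide. Title it "Higher marrow granulocyte counts with the new ADC at equal antibody dose" and note n=4 and no PK. Check first that total cell recovery and viability don't suggest uneven flushing. Without vehicle, you can't say the new ADC spares marrow entirely.

Next, compare at matched payload, about 4.2 mg/kg old against 5 mg/kg new, or ideally use matched DAR batches at two or three dose levels. Keep the weekly dosing, ideally four doses with marrow on day 29, since with MMAE, injury from linker cleavage by neutrophil proteases may only show after repeated doses. Measure total antibody, conjugated payload and free payload, starting with any banked plasma. If the gap survives at comparable conjugate exposure and tumor efficacy holds, you have a better linker.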